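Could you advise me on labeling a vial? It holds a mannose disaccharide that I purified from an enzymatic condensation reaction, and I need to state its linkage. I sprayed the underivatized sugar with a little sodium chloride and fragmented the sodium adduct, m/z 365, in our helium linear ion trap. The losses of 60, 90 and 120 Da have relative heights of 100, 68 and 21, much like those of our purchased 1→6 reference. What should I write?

Label it 1→6 on the strength of your reference match. Your intensities reduce to about 5:3.4:1, which agrees with the ordinary 5:3.5:1 pattern. A different reference, about 4:6:1, is needed when the ion has just been made by cleaving the 3-arm from a 3,6-branched mannose, because even a pure 1→6 linkage then loses 90 Da most readily. You selected an intact disaccharide, whose reducing residue was never branched. There is no cleavage order to account for or reverse, so the direct comparison is the right one.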